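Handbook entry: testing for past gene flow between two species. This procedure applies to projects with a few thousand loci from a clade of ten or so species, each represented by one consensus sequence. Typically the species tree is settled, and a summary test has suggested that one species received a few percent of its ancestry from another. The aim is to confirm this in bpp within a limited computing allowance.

One sequence per species combined with a signal of a few percent is the warning sign. A decisive verdict can then reverse when species or other events are added.

1. Launch all-species runs first on the fixed tree, because they can take days. Random halves of the loci save time and provide replication.
2. Fit candidate major events elsewhere in both directions with `thetamodel = linked-msci`. Include ancestors and sisters, since triplet summary tests miss exchange between sisters.
3. Test your event in several triplets and in sets of about five containing those events' lineages, because triplets can agree yet mislead.
4. Fit the five-species and full sets with and without the major events, because either choice can change the answer.
5. Using a uniform prior on introgression probability φ, calculate B ≈ ε/Posterior(φ<ε) at ε=0.01 and 0.001. B>100 supports, and B≤0.01 rejects.
6. Claim introgression only if support persists everywhere. Report conflicts as unresolved, because no version is proven right.

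Evidence for this sensitivity comes from one event, so tabulate your own comparisons.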